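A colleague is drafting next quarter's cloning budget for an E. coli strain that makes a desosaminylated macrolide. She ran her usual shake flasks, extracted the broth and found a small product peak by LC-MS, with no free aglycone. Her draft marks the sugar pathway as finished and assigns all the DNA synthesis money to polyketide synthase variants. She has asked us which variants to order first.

Hold the order until she has grown a matched strain without the sugar genes. Adding those genes can collapse polyketide output while leaving everything that remains glycosylated, so her chromatogram cannot clear the sugar pathway. Divide her strain's glycoside plus aglycone by the control's aglycone, all in molar units. If the ratio is far below one, fund deletion of rmlC, wecDE and vioAB first, where present. These drain the TDP-sugar precursor, and removing them can raise titre roughly tenfold. The evidence is narrow, so she should confirm the gain against the parent.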